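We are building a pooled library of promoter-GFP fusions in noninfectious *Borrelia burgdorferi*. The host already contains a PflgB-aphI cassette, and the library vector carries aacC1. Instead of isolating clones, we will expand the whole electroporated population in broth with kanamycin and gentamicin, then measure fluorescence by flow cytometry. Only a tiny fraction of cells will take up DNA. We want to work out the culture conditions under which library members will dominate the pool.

Use at least 80 µg/mL gentamicin with 200 µg/mL kanamycin, and verify the gentamicin dose on your marked host before electroporation.

To see why, let T be the starting number of transformants and P the number of untransformed cells. After they complete a and b doublings, respectively, their ratio is (T/P) × 2^(a − b). Because T/P is tiny, enrichment requires transformants to divide many more times than the host.

Kanamycin creates no such difference, since both populations resist it. Gentamicin must therefore reach the host's minimum inhibitory concentration (MIC). That is ordinarily around 20 µg/mL, which explains the customary 40 µg/mL. However, PflgB-aphI can raise it about fourfold, and 4 × 20 gives 80 µg/mL. At 40 µg/mL, both populations can divide, filling the pool with dark cells that resemble silent promoters. Since aacC1 carriers tolerate several hundred µg/mL, there is room to go higher.

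Locate the usable range as follows.

1. Grow the actual host, a strain with neither marker, and an aacC1 carrier, and dilute each to 20,000 cells/mL.
2. Mix 100 µL of cells with 100 µL of double-strength gentamicin, in at least duplicate, covering final concentrations from 5 to 640 µg/mL in twofold steps.
3. Incubate for at least four days at 34°C with 5% CO2. Examine five or more dark-field views per well, scoring any motile cell as growth.
4. Wait several more days. The MIC is the lowest concentration without motile cells or a shift from red toward orange or yellow.
5. Choose a dose D such that D ≥ max(80 µg/mL, host MIC), well below the carrier's MIC.
6. Select the library beside a no-DNA culture of equal density for the full duration, and confirm the construct by PCR.

Twice the host's MIC is a plausible margin, but it has not been validated. The approximate thresholds come from one background, and bulk selection involves more cells and time than titration, so trust the pool only if the no-DNA culture fails to grow.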